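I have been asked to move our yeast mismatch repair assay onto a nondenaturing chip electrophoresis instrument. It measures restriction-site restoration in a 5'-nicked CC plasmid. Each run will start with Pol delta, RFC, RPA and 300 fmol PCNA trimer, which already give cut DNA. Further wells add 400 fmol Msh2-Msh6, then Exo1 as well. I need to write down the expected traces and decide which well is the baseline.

These peaks arise from either excision repair or Pol delta strand displacement, whose flap slows one fragment. Msh2-Msh6 suppresses displacement through its PCNA interaction, without needing to bind the mispair. My Msh2-Msh6 to PCNA trimer ratio is 400/300, about 1.3, enough to nearly abolish it. I therefore expect product with one late peak, then almost nothing, then normally sized products with Exo1. Subtracting the first well would remove background that is no longer there, so my baseline is Msh2-Msh6 without Exo1. I will check flap resolution on this chip and confirm that extra PCNA restores the missing peaks.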